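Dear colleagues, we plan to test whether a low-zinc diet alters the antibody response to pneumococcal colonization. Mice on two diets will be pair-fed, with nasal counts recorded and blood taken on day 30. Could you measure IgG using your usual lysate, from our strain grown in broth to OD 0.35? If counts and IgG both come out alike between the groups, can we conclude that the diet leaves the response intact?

That conclusion would extend to the whole response from a probe made under conditions the animal never provides. Microbes remodel themselves to suit their surroundings, so such a probe may display only some of what the immune system was shown. Two groups can agree on that portion and differ on the rest.

Your mice will be exposed to pneumococci clustered on the nasal lining, and our lysate represents cells multiplying freely in liquid. Any dietary effect on antibodies peculiar to the clustered form would be muted. The error runs toward similarity, so you could declare the diet harmless when it isn't. Equal nasal counts wouldn't protect you from this.

We don't know whether zinc has such an effect. We do know that carriage-induced antibodies react better with biofilm lysate than with mid-log lysate, probably through differences in protein content, and that broth coating can hide a difference between groups. The extra signal depends on a strain that makes substantial biofilm.

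Send us yours for a crystal violet check, and we'll add a strong former if necessary. We'll grow undisturbed dishes for 24 hours, wash twice, and lyse the attached cells in parallel with a broth harvest. After checking protein by BCA and gel, we'll coat both at 2 µg/mL and test every serum, with naive controls. Report no detectable dietary effect only if the groups agree on both.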